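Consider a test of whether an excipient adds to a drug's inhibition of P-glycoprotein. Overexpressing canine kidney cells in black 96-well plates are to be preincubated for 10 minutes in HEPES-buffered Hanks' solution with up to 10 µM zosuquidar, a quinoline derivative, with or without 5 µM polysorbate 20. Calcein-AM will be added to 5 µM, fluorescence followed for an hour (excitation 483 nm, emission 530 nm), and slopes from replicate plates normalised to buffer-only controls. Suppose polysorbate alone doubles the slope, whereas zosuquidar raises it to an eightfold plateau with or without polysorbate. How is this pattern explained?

Let's draw what sets the slope. Calcein-AM diffuses into the membrane, P-glycoprotein pumps some back out, and esterases convert whatever gets through into trapped, fluorescent calcein. As we inhibit the pump, the slope rises until it is limited by dye entry and hydrolysis.

Could we be seeing something optical? Zosuquidar is a quinoline, but that ring system absorbs in the ultraviolet, well away from our 483 nm excitation. Any constant fluorescence would also shift the intercept and leave the slope alone. Detector saturation or dye exhaustion could impose a false ceiling, but either would show as traces that flatten with time. With roughly linear traces, we have little reason to invoke them.

Could polysorbate simply let more dye in? At 5 µM we are roughly tenfold below its critical micelle concentration, so substantial membrane damage or trapping of dye in micelles is unlikely. We also have a useful internal check. If the detergent doubled the slope by increasing passive entry, we would expect it to raise the plateau too, provided the esterases keep up. It doesn't, which favours an effect on efflux.

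So we read this as two inhibitors acting on the same pump. Polysorbate inhibits P-glycoprotein partially, giving the twofold rise, and sufficient zosuquidar inhibits it essentially completely, giving the eightfold plateau. At that point polysorbate has no pump activity left to remove, so we shouldn't expect ninefold or sixteenfold. The shared plateau implies neither antagonism nor a shared binding site. To see whether the excipient adds to the drug, we look at submaximal zosuquidar concentrations, probably in the nanomolar range. There we expect the combination to give higher slopes than zosuquidar alone, with the curves converging at the top, and we can compare fitted half-maximal concentrations while allowing for the raised baseline.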